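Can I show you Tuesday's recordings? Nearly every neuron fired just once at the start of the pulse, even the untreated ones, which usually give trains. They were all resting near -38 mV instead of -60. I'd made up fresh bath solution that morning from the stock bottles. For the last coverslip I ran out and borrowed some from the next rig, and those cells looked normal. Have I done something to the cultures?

Your cultures are very probably fine. Normal cells in borrowed solution point to Tuesday's bath, and my best bet is too much potassium. Sitting at -38 mV inactivates many sodium channels, which would explain the single spikes. A shift that size could come from roughly 15 to 30 mM potassium instead of the usual 3 to 5, so look for a tenfold slip or a mix-up with the KCl stock.

The next possibility is omitted calcium or magnesium, especially if seals were poor and the cells were leaky. A wrong dilution or missed pH adjustment is less likely, but easy to check.

If any solution remains, even in the tubing, compare its osmolality and pH with your neighbor's. A large KCl excess would add roughly 20 to 50 mOsm. In the recordings, look at the voltage just after break-in, since high potassium would have depolarized the cells from the outset.

Remake the bath, checking each stock's label against the recipe and ticking off additions. Then patch a cell in borrowed solution, switch to yours for a few minutes, and switch back. If it stays near -60 mV and fires trains, carry on. If it depolarizes reversibly, replace the stocks, starting with KCl, and borrow solution meanwhile.

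Exclude all the cells recorded in the suspect bath, treated and untreated alike, and note why.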